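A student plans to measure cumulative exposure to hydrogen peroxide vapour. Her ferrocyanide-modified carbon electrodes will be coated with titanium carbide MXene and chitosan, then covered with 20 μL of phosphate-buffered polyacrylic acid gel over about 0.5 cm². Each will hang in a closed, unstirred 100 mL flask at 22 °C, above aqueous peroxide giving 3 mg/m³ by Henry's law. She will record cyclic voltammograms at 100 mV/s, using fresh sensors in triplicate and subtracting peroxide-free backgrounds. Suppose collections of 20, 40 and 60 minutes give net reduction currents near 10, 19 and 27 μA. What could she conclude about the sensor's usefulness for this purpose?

Peroxide dissolves in the gel and oxidises ferrocyanide, leaving ferricyanide that accumulates until the scan reduces it. The current should therefore track concentration multiplied by time while the gel keeps absorbing.

Could only 20 μL become saturated? Peroxide is extremely soluble, and 3 mg/m³, about 2 ppm, is in equilibrium with roughly 0.2 M solution. The gel could thus hold roughly 4 μmol, whereas diffusion through still air would deliver only around 0.1 μmol in an hour, with the reservoir replenishing the vapour. Reaction with ferrocyanide keeps the dissolved concentration lower still. Her results agree: successive 20-minute intervals add 10, 9 and 8 μA, so the 60-minute signal is only 10% below proportionality and there is no plateau.

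She can conclude that the sensor is useful as a cumulative sampler under these conditions, responding nearly linearly from 60 to 180 mg·min/m³ at about 0.15–0.17 μA per mg·min/m³. Testing other concentration and time combinations that give equal exposures would extend the calibration.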